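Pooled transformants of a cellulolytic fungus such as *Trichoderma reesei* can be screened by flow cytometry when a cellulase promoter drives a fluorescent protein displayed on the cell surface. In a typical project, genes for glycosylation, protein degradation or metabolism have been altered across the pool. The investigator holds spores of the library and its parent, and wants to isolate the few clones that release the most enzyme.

Sort such libraries after days of induction. Germlings induced for 13 hours fit the nozzle but can look parental, probably because these processes limit output only during heavy secretion. Instead, induce glucose-grown mycelium on 2% cellulose for about 72 hours, then digest it to protoplasts, which retain usable fluorescence despite losing their walls. Filter them, keep them in 1 M sorbitol, and collect those brighter than the identically treated parent. The timing is provisional, so harvest later if the populations overlap, and confirm secretion by enzyme assay.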